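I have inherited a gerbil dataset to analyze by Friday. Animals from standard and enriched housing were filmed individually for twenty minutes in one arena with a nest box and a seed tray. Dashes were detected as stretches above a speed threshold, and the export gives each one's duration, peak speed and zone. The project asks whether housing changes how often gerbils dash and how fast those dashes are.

The zone column makes me pause. A thresholded dash may be just the quickest part of a longer run, so a journey from tray to nest can be recorded as nest-only. If I were inferring where the gerbils went, I would add about a second of track before and after each dash and classify it again.

But the questions here are how often and how fast. Both are properties of the dashes as detected, and neither depends on an origin or destination. Extra track would leave the count unchanged and dilute mean speed with slower frames.

So I'll proceed normally. I'll merge fragments that belong to one dash, using the same rule in both groups, and check a handful against the video for tracking jumps. Then I'll calculate dashes per minute and compare the housing groups with a count model. For peak speed, I'll use a mixed model with an intercept for each gerbil, since dashes from one animal are not independent. The write-up will cover frequency and speed, using the original boundaries.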